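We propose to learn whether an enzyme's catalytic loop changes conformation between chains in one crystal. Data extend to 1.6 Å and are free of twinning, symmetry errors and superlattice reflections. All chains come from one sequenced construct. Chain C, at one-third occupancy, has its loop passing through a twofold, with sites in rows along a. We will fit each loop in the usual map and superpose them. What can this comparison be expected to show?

Review: Sequence differences would be the customary objection, but a single construct removes it. I would instead question comparing objects seen alone with one seen through its own alternative. When exclusive states are pooled, it is easy to trace a path that starts in one and finishes in another.

Chain C's loop is overlaid by its symmetry mate's, so a fitted model may borrow from both. The comparison could then show a new conformation that no molecule adopts, and a lower contour would not expose the error.

Please rebuild C in a provisional threefold supercell along a. Its two orientations and a vacancy should occupy successive sites, consistently with the space group, and all chains should be fully occupied. Transform the indices to (3h, k, l) and give even the unobserved reflections free-R flags, leaving earlier assignments intact. REFMAC5 then completes the map with model-derived terms, and the loops come apart.

That map favours whatever has been built, so validate the loop's geometry each round, while keeping the translated ordered chains identical. Superpose and deposit only after reducing the model to the true cell, with C at 0.33, and checking it by refinement against the original data.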